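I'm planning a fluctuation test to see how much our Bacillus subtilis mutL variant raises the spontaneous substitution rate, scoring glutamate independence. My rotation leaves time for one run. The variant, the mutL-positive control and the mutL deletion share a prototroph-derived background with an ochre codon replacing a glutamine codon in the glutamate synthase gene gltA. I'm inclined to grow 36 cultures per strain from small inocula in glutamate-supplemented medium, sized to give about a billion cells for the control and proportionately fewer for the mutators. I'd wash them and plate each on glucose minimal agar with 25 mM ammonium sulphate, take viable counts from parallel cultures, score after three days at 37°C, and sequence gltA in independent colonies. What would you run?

Your reporter suits the question. Restoring CAA from TAA takes a transition, the kind of substitution that mismatch repair loss strongly increases. In E. coli, glutamate dehydrogenase would bypass the selection at this ammonium concentration, but the B. subtilis enzymes work essentially in the degradative direction, so I would expect the selection to hold. Ochre suppressors or rarer metabolic bypasses may appear, and your sequencing will identify colonies that retain the stop.

The larger risk is too few events. A billion cells is comfortable for familiar targets such as rifampicin resistance, where several mutable sites contribute, but you are mostly watching one codon. If its reversion rate is one to three per ten billion divisions, which is only my rough estimate, 36 control cultures would yield about three to nine positive plates. Every fold change would inherit that uncertain denominator. Suppressors might raise the count, but you cannot rely on them with one run.

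Scaling down the variant also presumes the answer. If it is nearly normal and you use a tenth as many cells, all its plates could be blank. Even the deletion, scaled in proportion to its rate, would give just as few events as the control.

I would keep the selection, 36 cultures per strain and three-day scoring, and change only the culture sizes. Grow the control and variant to about four billion cells each, spreading each washed culture over four plates and summing its colonies. Grow the deletion to one billion and use one plate, so that crowding and feeding from dead cells are comparable throughout. Fit rates by maximum likelihood using your viable counts, and report the ratios with confidence intervals as rates of glutamate independence, alongside the fraction confirmed as substitutions at the ochre codon.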